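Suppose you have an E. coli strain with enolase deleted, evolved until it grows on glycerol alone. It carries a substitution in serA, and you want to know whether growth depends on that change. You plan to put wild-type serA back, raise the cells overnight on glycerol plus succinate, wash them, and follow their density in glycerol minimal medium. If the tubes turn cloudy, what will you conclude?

You might call the mutation dispensable, and you could be wrong. After an overnight with glycerol, some revertant cultures grow because they carry new serA mutations. Glycerol probably lets those suppressors multiply before your assay starts, and washing won't protect you. So raise the cells on xylose plus succinate, since xylose feeds the same side of the block. In this strain, expect revertants to stay flat on glycerol for at least five days while the evolved parent grows. If a revertant tube does turn cloudy, sequence all of serA before you conclude anything.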